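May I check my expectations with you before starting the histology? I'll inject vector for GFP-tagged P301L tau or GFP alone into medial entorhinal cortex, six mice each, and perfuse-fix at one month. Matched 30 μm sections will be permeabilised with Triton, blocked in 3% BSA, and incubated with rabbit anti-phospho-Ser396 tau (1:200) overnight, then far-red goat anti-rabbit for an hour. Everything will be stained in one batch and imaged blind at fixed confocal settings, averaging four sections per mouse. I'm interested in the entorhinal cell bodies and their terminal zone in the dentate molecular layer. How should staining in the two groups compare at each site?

The signal has two sources: vector-derived human tau and endogenous mouse tau, which carries the equivalent epitope and is partly phosphorylated there normally. GFP controls should therefore show some staining, especially in neuropil.

Overexpressed tau partly remains in cell bodies and dendrites, where the baseline is low, and partly travels along the perforant path. A month allows transport, but only the phosphorylated fraction is detected, and transduced terminals are mixed with untransduced processes. This should reduce dentate contrast, particularly if the whole molecular layer is averaged. Prompt perfusion limits phosphate loss.

At detection, the secondary could bind tissue directly. However, anti-rabbit antibody has little affinity for mouse IgG, perfusion removes most of that IgG, and blocking and single-batch staining should leave a small, shared background. A false difference would require substantial binding specific to the tau group, which is unlikely.

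P301L mice should show clearly stronger staining in entorhinal cell bodies and a probably more modest increase in the dentate terminal zone, both above a real control baseline. The dentate measurement belongs in the middle third of the molecular layer, located using GFP. Signal there would be consistent with tau in entorhinal axons and would not establish aggregation or transfer between neurons.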